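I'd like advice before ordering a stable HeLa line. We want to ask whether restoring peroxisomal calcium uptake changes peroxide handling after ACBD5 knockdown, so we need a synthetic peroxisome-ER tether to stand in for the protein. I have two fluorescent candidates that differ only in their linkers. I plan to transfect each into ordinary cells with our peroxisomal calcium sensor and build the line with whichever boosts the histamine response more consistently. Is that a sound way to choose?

Not yet. In HeLa cells, a tether can boost the normal response yet give no detectable rescue without ACBD5, while a less consistent booster partly restores it. Choose under the conditions you will use.

1. Transfect control or ACBD5 siRNA 72 hours before imaging. At 24 hours before, add the sensor with each candidate or a non-bridging control.
2. Image against a peroxisome marker in cells of similar total tether brightness. Linkers can alter targeting and peroxisome position, though the evidence is qualitative. If these differ, first try matching cells on peroxisomal tether signal and position, and redesign if they barely overlap.
3. Apply 100 µM histamine in calcium-free buffer, then 1 mM calcium. Judge rescue on the first rise, since knockdown can spare the second.
4. Report the baseline and both rises separately. Repeat with a cytosolic sensor, because tethers can lower both baselines.
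5. Test the tether-by-depletion interaction across independent transfections.

Order the line only with a candidate that lifts the first rise above the non-bridging control in depleted cells.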